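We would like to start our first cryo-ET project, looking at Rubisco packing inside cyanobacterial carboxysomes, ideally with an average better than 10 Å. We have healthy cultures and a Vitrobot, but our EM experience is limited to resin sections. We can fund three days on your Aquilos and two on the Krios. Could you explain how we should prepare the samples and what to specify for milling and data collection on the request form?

I'd plunge-freeze a thin, continuous layer of cells, mill lamellae through it and average Rubisco in situ. Better than 10 Å is plausible because Rubisco is abundant and has D4 symmetry, though it is ambitious for a first attempt. Request staff support, including for processing, and a short grid screening session beforehand.

Gently concentrate exponentially growing cells and try several densities, starting around OD730 5, 10 and 20. Apply 3 to 4 µl to glow-discharged 200-mesh copper R2/2 grids. Blot from the back for 5 to 10 seconds at room temperature and about 90% humidity, with Parafilm covering the front pad, then plunge into liquid ethane. Make about twelve grids, aiming for one or two cell layers with the grid bars still discernible. Keep them under liquid nitrogen and have them clipped into FIB AutoGrids.

For the Aquilos, request 20 to 30 lamellae over three days, about 10 µm wide and 120 to 150 nm thick, at a milling angle of 8 to 12°. Specify sputtered and GIS platinum coats, rough milling from about 500 pA and polishing at 30 to 50 pA. Polish just before unloading to limit contamination.

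For the Krios, request 300 kV, counting-mode movies, a 10 to 20 eV slit, about 2 Å per pixel and 2 to 4 µm underfocus. Use dose-symmetric 3° steps to ±54° around the lamella pretilt, totalling about 120 e/Å². Grids must be loaded with the milling direction perpendicular to the tilt axis. Aim for 60 to 100 series containing carboxysomes, ideally yielding over 10,000 particles for Warp, RELION and M.

If possible, book one day on each instrument first, so you can improve the grids before spending the rest. Include your species and biosafety level on the form. Should resolution stall, a 15 Å average can still reveal packing. Purified carboxysomes are a good fallback that needs no milling, particularly the sturdier alpha type, although isolation may alter packing.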